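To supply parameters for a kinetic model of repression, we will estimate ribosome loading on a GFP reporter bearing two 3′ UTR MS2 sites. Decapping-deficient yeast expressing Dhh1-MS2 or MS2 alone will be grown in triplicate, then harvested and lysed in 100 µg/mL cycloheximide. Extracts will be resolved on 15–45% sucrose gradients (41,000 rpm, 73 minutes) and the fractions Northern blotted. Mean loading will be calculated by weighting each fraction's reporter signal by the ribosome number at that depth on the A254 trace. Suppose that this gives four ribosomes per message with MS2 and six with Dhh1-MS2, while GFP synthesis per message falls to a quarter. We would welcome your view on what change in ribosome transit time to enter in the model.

At steady state, transit time equals ribosomes per message divided by proteins completed per message per unit time. Loading rises 1.5-fold while output falls to a quarter, implying a sixfold increase.

If that figure proved wrong despite clean controls, the likeliest fault would be the conversion of gradient depth into ribosome number. The A254 trace describes bulk polysomes, and MS2 alone cannot reveal aggregation caused by Dhh1. Decapping-deficient cells accumulate processing bodies, so ribosome-free reporter complexes could masquerade as heavy polysomes.

However, these complexes would have to survive dilution without crosslinking and sediment within the polysome region. Such condensates tend to disperse on lysis, while large survivors tend to pellet. Even if they explained the entire shift, leaving four ribosomes per message, transit would still be fourfold slower. Abolishing the slowdown would require a true mean of one ribosome, making five-sixths of the apparent loading spurious. Some contamination is plausible, but that much is unlikely.

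The model should therefore use a transit time about six times the MS2 control value, assuming that loaded ribosomes complete GFP. This includes any delay at termination. Loss of the deep signal after puromycin release in high salt, without cycloheximide, would usefully confirm the assignment.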